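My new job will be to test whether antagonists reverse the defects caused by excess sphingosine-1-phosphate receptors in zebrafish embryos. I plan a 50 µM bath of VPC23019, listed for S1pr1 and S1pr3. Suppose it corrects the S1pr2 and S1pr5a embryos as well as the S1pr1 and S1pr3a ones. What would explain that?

My first instinct, like anyone's, would be to replace the stock. Yet at this dose VPC23019 does appear to rescue all four, despite its mammalian label. The reason is unknown. It might lie in the fish receptors, or in dose, delivery and the indirect assay. To name a subtype, I would need vehicle and three or four doses across 1–100 µM in controls and verified knockouts, with the drug copying the knockout and adding nothing. Until then, I'll treat it as a broad blocker and attribute nothing to one receptor.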